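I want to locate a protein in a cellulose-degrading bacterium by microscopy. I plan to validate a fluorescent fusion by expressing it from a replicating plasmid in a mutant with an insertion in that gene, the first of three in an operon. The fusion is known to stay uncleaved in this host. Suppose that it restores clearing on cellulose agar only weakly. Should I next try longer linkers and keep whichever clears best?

Best answer. People usually suspect that the tag is being clipped off, but you have already excluded that.

The weak point is choosing a construct by rescue when it can exchange sequence with the locus being rescued. Such a test rewards anything that restores function, including changes to the chromosome that have nothing to do with the construct's quality.

Your insertion may silence the two later genes, which could itself explain weak clearing. If one of your plasmids recombines and revives them, or repairs the native gene, it could win the comparison while encoding a useless fusion. You would then photograph a misplaced protein, believing that it had been validated. Even the weak rescue might owe nothing to the fusion.

A replicating plasmid needs to carry only the disrupted gene for downstream expression to come back, probably through recombination. This can affect every clone from separate transformations, so repeating the result won't exclude it.

Before changing linkers, collect wild-type, mutant, empty-vector and fusion cells from the clearing assay, and blot for a downstream protein. Test the fusion clones for integration with a vector primer paired with a chromosomal one, and for repair with primers outside the cloned region. If the locus has changed or downstream expression is abnormal, switch to an unmarked in-frame deletion and express the fusion from a distant site with minimal shared sequence. Confirm normal downstream expression there, and only then compare linkers.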